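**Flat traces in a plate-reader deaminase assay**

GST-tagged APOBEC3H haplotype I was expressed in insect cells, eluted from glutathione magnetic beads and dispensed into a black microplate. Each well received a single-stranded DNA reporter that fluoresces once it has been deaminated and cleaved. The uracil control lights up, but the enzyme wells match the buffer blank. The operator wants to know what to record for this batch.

Recording "inactive enzyme" could condemn a good batch, because this fusion can lose all detectable activity during elution, whatever instrument reads the result. Capture fresh protein, wash the beads, and immediately add reporter to them in reaction buffer, without eluting. Keep them suspended for two hours at 37°C. Remove them with the magnet, treat the liquid with uracil DNA glycosylase and then alkali, neutralise it, and read the fluorescence. Signal above that from beads carrying the E56A catalytic mutant indicates deamination. Evidence for the loss is limited, so check it using matched amounts of bound and eluted protein.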